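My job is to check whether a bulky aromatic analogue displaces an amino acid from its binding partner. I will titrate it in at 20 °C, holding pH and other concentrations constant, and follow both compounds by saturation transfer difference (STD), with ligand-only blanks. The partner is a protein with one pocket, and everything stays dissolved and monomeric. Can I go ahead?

I would be inferring displacement from a fading signal, which is unsafe when the host can grow. In a small-molecule gel, an additive can join and stiffen the fibres while lowering gelator STD, probably by slowing release. There I would need dissolved concentrations and solid-state NMR to interpret the fall.

But that requires an assembly able to gain sites. My monomeric protein supplies one pocket per molecule throughout, and there is no solid for either ligand to join. This is ordinary competition STD. I will run the titration as written and take rising analogue STD with falling amino acid STD as evidence of displacement.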